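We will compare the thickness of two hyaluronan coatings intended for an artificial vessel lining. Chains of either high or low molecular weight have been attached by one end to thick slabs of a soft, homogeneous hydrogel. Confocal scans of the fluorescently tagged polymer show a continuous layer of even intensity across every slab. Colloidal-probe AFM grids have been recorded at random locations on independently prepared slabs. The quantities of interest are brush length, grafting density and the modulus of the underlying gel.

We will fit the brush model to all technically sound curves and pool the results within each slab. Prior classification is needed on patchy surfaces such as excised arteries, where bare cells that stiffen with depth return false short lengths and high moduli. These slabs carry a continuous coating on a homogeneous support, so there is no bare population to separate. A two-component mixture would still return two groups, but would only divide ordinary scatter.

The analysis will proceed as follows.

1. We will correct each baseline and convert deflection d to force F using the calibrated spring constant. Curves will be excluded for recording faults, such as vibration or an incomplete approach, and exclusions will be counted.
2. We will obtain the gel modulus E by fitting F = (16/9)E√R δ^(3/2) near maximum load, where the coating is compressed. R is the probe radius and δ is the gel indentation. This fit also gives the contact position Z₀.
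3. We will calculate the gap between probe and gel as h = Z₀ − Z + d + δ, with δ predicted from that fit and piezo position Z increasing toward the slab.
4. We will estimate length L and grafting density N from F = 50k_BT R N^(3/2) L exp(−2πh/L), where k_BT is thermal energy. The fit will be restricted to 0.2 < h/L < 0.9, and residuals will be inspected for systematic error.
5. We will summarize each slab by the geometric means of L, N and E, together with their spread.
6. We will compare the coatings on the logarithmic scale, treating slabs as the independent units.

The primary result will be the ratio of brush lengths between the two coatings, with its 95% confidence interval. Grafting density and gel modulus will be secondary results.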